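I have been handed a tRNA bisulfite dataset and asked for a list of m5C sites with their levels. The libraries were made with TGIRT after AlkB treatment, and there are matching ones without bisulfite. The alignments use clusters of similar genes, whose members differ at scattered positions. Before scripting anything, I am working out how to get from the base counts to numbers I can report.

My instinct is that members encoding U merely dilute a cytosine's signal. But they can create signal, since TGIRT often reads acp3U, typically around position 20, as C even after AlkB. Dividing by the C-encoding share, f, would amplify that.

So I will flag mixed C/T positions, sort AlkB-only reads by differences elsewhere, and measure both f and the U members' C-reading rate, e. I will require retention clearly above (1−f)·e, or in independently assigned C members. Otherwise I will write "likely misread modified uridine" for a mixed position 20, and never "modified cytosine".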